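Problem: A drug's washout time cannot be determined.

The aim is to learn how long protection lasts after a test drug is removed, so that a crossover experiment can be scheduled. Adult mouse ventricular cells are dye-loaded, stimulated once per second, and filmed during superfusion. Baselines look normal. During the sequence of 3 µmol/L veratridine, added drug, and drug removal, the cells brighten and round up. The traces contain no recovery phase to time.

Likely cause: The veratridine has produced irreversible calcium overload. Doses suited to voltage clamp can exceed what paced cells need a hundredfold, because every beat adds sodium and sodium/calcium exchange then favors calcium gain.

Remedy: Take fresh cells and try about 20 nmol/L. Count peaks that lack a matching stimulus, expecting some within minutes. Treat that concentration as provisional, reducing it if rounding continues and edging upward if no extra peaks appear. Once cells sustain events for a whole run, add the drug, remove it, and time their return.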